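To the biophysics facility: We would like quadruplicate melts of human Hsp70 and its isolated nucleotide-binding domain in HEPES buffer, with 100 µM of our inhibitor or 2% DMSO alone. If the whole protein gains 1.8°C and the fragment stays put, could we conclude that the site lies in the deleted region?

Your blank omits the entire molecule, so it cannot separate the inhibitor's particular action from the consequences of having something there. Gene editors meet this when simply targeting a nicking enzyme to a reporter lowers its protein, for unknown reasons, and inflates the apparent editing. Your equivalent is probably loose association with hydrophobic patches, which could suggest a pocket where none exists.

So you could not: a detergent can reproduce a 1–2°C gain that is lost on truncation. Not every laboratory sees this, and detergents can destabilise too. Please send enough of both constructs to measure the direction and size with 100 µM CHAPS in 2% DMSO. Also book surface plasmon resonance, diluting twofold from 200 µM if soluble, with a known ligand alongside. We would name a domain only with a plateau and credible stoichiometry.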